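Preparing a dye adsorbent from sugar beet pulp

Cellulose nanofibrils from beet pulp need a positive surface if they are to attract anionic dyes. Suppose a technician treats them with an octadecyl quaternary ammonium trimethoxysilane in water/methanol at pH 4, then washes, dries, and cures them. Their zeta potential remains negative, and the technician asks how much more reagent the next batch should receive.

The pH needs changing before the dose does. At pH 4, washing can remove virtually all the silane before curing fixes it, probably because condensation is slow. Instead, stir the silane in aqueous methanol at pH 8 for two hours, add the fibrils, and react at that pH for 24 hours, unheated, in roughly 2:1 water/methanol. Only then wash, freeze-dry, and cure. Some aggregates are the price of retention. Because evidence across cellulose sources is thin, confirm that ethanol-washed beet fibrils are positive while untreated ones remain negative.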